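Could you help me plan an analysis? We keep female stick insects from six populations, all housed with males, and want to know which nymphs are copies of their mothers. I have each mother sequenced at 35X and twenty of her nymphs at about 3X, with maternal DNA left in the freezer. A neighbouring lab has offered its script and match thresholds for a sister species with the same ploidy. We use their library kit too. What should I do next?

Start with that frozen DNA, because you need to know how well each mother matches herself at 3X. Some genotypes give enough false mismatches to make clones look fathered, even when ploidy, depth and kit match those of well-behaved relatives. The evidence is thin and comes from plants, so check your insects directly.

1. Make one to three fresh libraries per mother, processed like the nymphs. Downsampling her deep reads would miss variation between libraries. Include known clonal and sexual offspring.
2. Score each library's percentage match to the deep maternal genotype, separately at homozygous and heterozygous sites, with at least 50 confident SNPs of each.
3. Plot the replicates by mother, and model any low-scoring group separately.
4. Set cutoffs by fifth-percentile quantile regression on replicates and known clones, testing coverage and control type.

Passing both cutoffs suggests a clone. Failing only the heterozygous cutoff suggests fatherless reproduction with loss of heterozygosity. Failing the homozygous cutoff suggests a father, but nymphs scoring like their mother's replicates show no evidence of one. Use your neighbours' thresholds only where your replicates agree with their controls.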